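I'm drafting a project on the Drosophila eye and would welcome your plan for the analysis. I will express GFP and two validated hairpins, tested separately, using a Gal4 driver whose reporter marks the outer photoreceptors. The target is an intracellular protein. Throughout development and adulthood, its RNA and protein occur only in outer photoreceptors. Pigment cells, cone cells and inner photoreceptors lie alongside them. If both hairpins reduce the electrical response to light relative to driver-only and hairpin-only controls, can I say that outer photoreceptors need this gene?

People normally assign a knockdown phenotype to the cells that show the driver's GFP, which goes wrong when unmarked cells also lose the target. That happens in the fly germarium, where c587-Gal4 RNA interference against piwi or Yb depletes the protein in GFP-negative cap cells as well as in marked escort cells. Both types normally contain the protein, so either could account for a defect.

Your gene is expressed in just one group of cells at every stage. Even if the driver were active in pigment cells, cone cells or their precursors, the hairpins would find none of the target RNA there. Those cells have no target protein to lose, and the reporter already covers the only cells that do.

Run the experiment as you have designed it. Record from age-matched flies under the same light conditions, and compare each knockdown with its driver-only and hairpin-only controls. If both hairpins reduce the response, conclude that outer photoreceptors need the gene for a normal response to light.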